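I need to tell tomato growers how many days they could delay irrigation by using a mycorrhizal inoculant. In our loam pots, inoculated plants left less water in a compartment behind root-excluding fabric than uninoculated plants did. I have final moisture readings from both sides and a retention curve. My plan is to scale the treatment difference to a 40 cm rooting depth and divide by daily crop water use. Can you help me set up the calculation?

That delay could vanish in a field. Fabric can strand water in drying loam, and hyphae may simply restore normal flow. The evidence is limited, so test your soil first.

Evaporate replicate fungus-free cores with and without fabric, with tensiometers above and below its position. Match each pot's root-side potential to the upper readings, then convert the lower readings into predicted compartment moisture.

Confirm that controls fit the fabric prediction. Scale up only drying beyond the fabric-free prediction, as a provisional figure for field testing. If none exceeds the uncertainty, these data justify no delay.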